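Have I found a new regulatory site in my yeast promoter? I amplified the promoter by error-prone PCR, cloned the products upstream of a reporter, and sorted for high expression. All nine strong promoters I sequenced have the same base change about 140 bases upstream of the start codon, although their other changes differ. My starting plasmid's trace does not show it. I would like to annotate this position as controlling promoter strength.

Hold the annotation until you know what went into the sorter. Plate the unsorted library on medium that selects only for the plasmid, and sequence about four colonies picked at random. A minor species in your plasmid prep can escape the trace yet dominate after PCR and cloning, picking up assorted other mutations along the way. Your strong promoters would then inherit it even if it did nothing. If unsorted clones have the change, it is probably background. If none does, sequence more before claiming enrichment, and test the change by itself.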